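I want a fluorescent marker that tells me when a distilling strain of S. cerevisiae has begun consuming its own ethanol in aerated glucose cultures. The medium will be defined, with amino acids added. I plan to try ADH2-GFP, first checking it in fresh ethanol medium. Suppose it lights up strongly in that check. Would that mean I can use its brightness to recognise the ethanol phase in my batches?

It would mean that the construct works on supplied ethanol, which is less than I need. CEN.PK in minimal medium passes that same check, yet its ADH2 signal stays about thirtyfold lower after the diauxic shift. If my strain did likewise, I would mistake dim cells for cells still on glucose.

I can't assume it does, with a different strain and added amino acids. ADH2 can switch on fully in rich medium, after all. So this is a risk to test directly.

I'll follow the reporter through my actual glucose batch for two days, assaying glucose and ethanol to locate the changeover independently. A matched fresh-ethanol culture, read at mid-log, will be my bright reference, and untagged cells will give the background. I'll run SSA1 and HXT7 fusions too, since both rise after the shift in CEN.PK.

For a marker, darkness on glucose matters more than strength, and SSA1 has some early expression. I'll keep ADH2 if its rise is clearly detectable, and otherwise time the phase with the chemical assays.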